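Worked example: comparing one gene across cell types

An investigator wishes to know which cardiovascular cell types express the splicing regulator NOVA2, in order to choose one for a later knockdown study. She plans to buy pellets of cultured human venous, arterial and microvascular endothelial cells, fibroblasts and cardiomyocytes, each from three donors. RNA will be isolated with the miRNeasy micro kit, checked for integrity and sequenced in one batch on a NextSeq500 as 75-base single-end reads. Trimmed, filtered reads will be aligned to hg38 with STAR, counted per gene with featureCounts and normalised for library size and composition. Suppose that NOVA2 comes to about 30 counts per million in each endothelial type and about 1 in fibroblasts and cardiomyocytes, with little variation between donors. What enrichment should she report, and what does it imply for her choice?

Counts per million measure a gene's share of the sequenced RNA. Because the same gene is compared across samples, transcript length essentially cancels, and the normalised values can be divided directly. Here, 30 divided by 1 gives about 30-fold enrichment, or a log2 fold change near 5. At a typical depth of, say, 20 million counted reads, that is roughly 600 reads against 20. The smaller count makes the exact ratio approximate, but the difference is clear and consistent across donors.

Culture can alter expression, so might the ratio differ in tissue? It might, but that would matter only if she were claiming a figure for intact vessels or heart. She is choosing cultured cells for a knockdown, so expression in culture is the measurement she needs.

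She should report that NOVA2 mRNA is about 30-fold enriched in cultured endothelial cells relative to fibroblasts and cardiomyocytes. All three endothelial types are suitable, and she can choose by the vascular bed of interest or ease of growth and transfection, with venous cells a convenient default.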